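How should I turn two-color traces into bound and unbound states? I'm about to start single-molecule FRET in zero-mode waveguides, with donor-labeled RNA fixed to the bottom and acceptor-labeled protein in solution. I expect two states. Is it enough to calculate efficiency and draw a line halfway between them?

Yes, if the states are well separated and the baseline stays clearly below your line. In some waveguide traces, though, the acceptor climbs without the donor falling, which can create false events.

For those, remove donor blinks and bleaching, then put one threshold per trace on A × (D − D0)². Here A and D are acceptor and donor intensities, and D0 is the donor without FRET. This is workable for S15–rRNA, but not demonstrably more accurate than hand-tuned cutoffs. Compare both scores on your system, and accept only events with opposing intensity steps.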